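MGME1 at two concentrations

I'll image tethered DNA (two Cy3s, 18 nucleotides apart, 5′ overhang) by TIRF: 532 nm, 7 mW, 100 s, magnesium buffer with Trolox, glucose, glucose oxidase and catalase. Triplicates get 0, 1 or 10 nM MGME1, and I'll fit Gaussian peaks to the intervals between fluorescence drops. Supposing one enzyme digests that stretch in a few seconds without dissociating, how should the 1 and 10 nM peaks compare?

Your clock starts when the first Cy3 leaves and stops when the second does, so it excludes the wait for MGME1 to bind. If one enzyme covers those 18 nucleotides without dissociating, the interval contains no step that depends on free enzyme concentration.

Photobleaching also produces drops, and it won't cancel exactly between conditions. At 1 nM, molecules wait longer under the laser and fewer are digested, so a larger share of the two-step traces will involve bleaching. To move the peak, though, those traces would have to contribute substantially within the same few seconds as digestion. With Trolox and oxygen scavenging, Cy3 typically lasts roughly tens of seconds to minutes under ordinary TIRF illumination. Bleaching should therefore add a broad, low background, which could distort a simple mean but should barely move a distinct fitted peak. Your no-enzyme samples will show how much bleaching there is.

Glucose oxidase can also acidify the buffer, changing the enzyme's speed if one condition sits much longer than the other. Over matched 100-second recordings in fresh, buffered solution, that difference should be negligible.

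I'd expect the 1 and 10 nM peaks to sit at essentially the same interval of a few seconds, with 18 divided by that interval giving the apparent speed in nucleotides per second. At 10 nM, first drops should come sooner and you should collect more events, unless 1 nM already digests nearly everything within the recording. The peak may be taller in raw counts, but it should not shift appreciably.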